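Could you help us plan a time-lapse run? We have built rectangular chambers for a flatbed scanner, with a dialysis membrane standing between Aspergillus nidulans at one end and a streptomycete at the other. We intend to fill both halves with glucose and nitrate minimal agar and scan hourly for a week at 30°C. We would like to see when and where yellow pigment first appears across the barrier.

Fill both halves with buffered salts agar lacking added carbon and nitrogen, and feed each organism only from a small plug of its own medium at its end. Your scanner will then see a thin veil of hyphae nearing the membrane. The minimal agar you propose would produce heavy growth that barely colours, perhaps because too many cells share the inducer. Run a chamber without bacteria to check for starvation pigment. The benefit is known only qualitatively, from plates, so pilot both fillings. If yellowing is weak, reduce fungal density first.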